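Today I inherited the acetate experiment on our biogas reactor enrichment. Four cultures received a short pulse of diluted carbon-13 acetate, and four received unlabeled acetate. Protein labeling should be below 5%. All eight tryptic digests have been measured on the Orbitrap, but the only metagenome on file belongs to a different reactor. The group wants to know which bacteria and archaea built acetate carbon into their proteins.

I should build the database from de novo predictions and cut it to Casanovo scores above 0.99 before searching. Unfiltered, it could hold around ten false sequences for each true one. Some would be equal-mass variants that fit my spectra better than the real peptides and beat the decoys too. I could delete those hits later, but the correct identifications would stay lost. Excluding the competitors can win back more labeled peptides than the cutoff removes.

First, I will sequence the controls and lightly labeled runs, then pool and filter the predictions. If a sample proves heavily labeled, I will remeasure it mixed equally with unlabeled peptides. Heavy material alone would be unusable.

Second, I will search with MS-GF+, with cleavage off and a 1% false discovery rate, and quantify labeling with MetaProSIP.

Third, I will repeat that whole search at several cutoffs and inspect reassigned spectra, because counting surviving old hits hides the gains. The winner will have the most labeled peptides found in at least two samples and matching proteins from plausible reactor organisms.

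Fourth, I will add tryptic peptides from an absent organism to the database and estimate the false discovery proportion as E(1 + 1/r)/(T + E). Here E and T are the foreign and target peptides identified, and r is the database's foreign-to-target ratio. I am aiming for about 1%. Nearly correct variants evade this check, so I will also track the share matching no reference.

Fifth, I will assign lowest common ancestors, equating leucine with isoleucine and requiring three replicated peptides per taxon. Labeled peptides with surprising assignments or none will get similarity searches.

Support for this approach comes from simple or enriched communities and Casanovo 3.5, and direct evidence for the competition is thin, so my own cutoff comparison matters. I may miss rare members and some peptides a matching metagenome would find.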